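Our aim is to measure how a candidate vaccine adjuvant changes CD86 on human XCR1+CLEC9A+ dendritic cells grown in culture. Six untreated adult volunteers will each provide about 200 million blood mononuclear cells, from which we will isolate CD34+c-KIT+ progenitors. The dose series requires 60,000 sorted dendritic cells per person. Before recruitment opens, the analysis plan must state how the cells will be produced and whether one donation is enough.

Each donation should contain only about 30,000 progenitors. Because they are non-mobilized, the customary cytokine expansion may stall, and OP9-based feeders alone may sustain little growth.

We will therefore seed them straight after sorting, at 1,000 per well, onto feeders laid down the previous day. Each round-bottom well will hold 2,250 human marrow mesenchymal stromal cells (16 Gy) and 750 OP9-hDLL1 cells (30 Gy). Cultures will receive FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF, with half the medium changed weekly. Using human stroma in place of parental OP9 should lift live yield about tenfold, to around 100 cells per progenitor, and enrich for type 1 dendritic cell markers.

This advantage is not seen as necessary in every laboratory, and the evidence is limited. A pilot will test it against OP9/OP9-hDLL1 and select a harvest day between 14 and 21.

Progenitors required will equal 60,000 divided by the product of XCR1+CLEC9A+ yield per progenitor and sorting recovery. Broader gates would overstate supply. With half lost in sorting, one donation suffices if that yield reaches four.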